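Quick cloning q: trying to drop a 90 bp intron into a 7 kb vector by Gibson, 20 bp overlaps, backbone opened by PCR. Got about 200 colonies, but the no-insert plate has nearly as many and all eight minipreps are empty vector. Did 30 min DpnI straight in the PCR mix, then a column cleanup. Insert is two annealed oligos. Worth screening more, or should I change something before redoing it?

Don't screen more. With the control plate that full, the background is most likely surviving template plasmid, since even a trace of supercoiled DNA transforms very well.

For the next attempt:

1. Use only 0.1 to 1 ng of template per 50 µl PCR, and check that you get a strong, clean 7 kb band.
2. Clean up the PCR, then digest with 20 units of DpnI in its own buffer for 1 to 2 hours at 37 °C. Gel purify if there are extra bands.
3. Reanneal the oligos by heating to 95 °C and cooling slowly in buffer with 50 mM NaCl. With both overlaps they should be 130 nt, so PAGE purification helps, because truncated oligos lose overlap sequence.
4. Assemble 50 ng of backbone (about 0.011 pmol) with a five- to tenfold molar excess of insert, roughly 5 to 10 ng, for 15 minutes at 50 °C. The exonuclease can destroy such short fragments, so use NEBuilder HiFi if you have it.

To confirm the cause, transform an equal amount of your existing backbone without assembly mix. A similar colony count points to template carryover. If colonies appear mainly after treatment with the mix, the backbone is closing on itself, so check whether its ends share sequence and redesign the primers if they do. Sequencing one empty clone also helps, as carryover will match the parent exactly, while reclosure often leaves an altered junction.

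Once the insert plate clearly beats the control, screen by colony PCR with flanking primers giving about 200 to 300 bp from empty vector, so the extra 90 bp is obvious on a 2% gel. Sequence two or three positives, since long oligos often carry small deletions.

If it still fails, skip the insert and put half the intron on each backbone primer as a 5′ tail, then amplify, treat with DpnI, phosphorylate and ligate.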